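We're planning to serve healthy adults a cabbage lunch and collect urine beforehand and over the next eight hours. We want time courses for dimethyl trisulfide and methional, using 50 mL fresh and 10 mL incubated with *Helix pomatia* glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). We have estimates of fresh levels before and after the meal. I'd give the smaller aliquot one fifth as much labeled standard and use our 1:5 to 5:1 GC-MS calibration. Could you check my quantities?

Start the treated aliquot with two to three times as much standard as the fresh one. Although it holds one fifth of the urine, treatment typically increases both targets ten- to fifteenfold, which you wouldn't predict from molecules with no obvious conjugation site. Scaling by volume alone would usually take you above 5:1.

1. Before the main collection, divide one post-meal urine into fresh, treated and enzyme-free incubated aliquots. Include a blank of enzyme in buffer.
2. Try a treated spike of expected fresh concentration × 10 mL × a factor of 10 to 15. Keep your usual fresh spike.
3. Accept amounts that give in-range ratios, and adjust and rerun the others.
4. Correct for any enzyme-free increase, or shorten the incubation. Deal with a high blank by subtraction or a different enzyme. If neither appears, apply no correction.
5. Set the series spikes from the pilot, allowing for your expected changes after lunch.

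The extra material hasn't been shown to come from excreted conjugates. Plot the fresh time course, and label the treated-minus-fresh curve as material released or formed by treatment.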